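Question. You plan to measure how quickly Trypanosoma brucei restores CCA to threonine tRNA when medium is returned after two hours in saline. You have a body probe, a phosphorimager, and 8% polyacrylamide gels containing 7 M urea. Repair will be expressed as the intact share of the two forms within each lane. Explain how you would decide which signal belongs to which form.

Model answer. Uneven loading is of little concern, because it cancels in a ratio taken within one lane.

The ratio does depend on telling apart molecules of almost equal size. When lengths are so close, even a little persistent folding could decide which travels further. If the slower band were taken as intact here, its disappearance on refeeding would make repair look like further tail loss.

Under these conditions the CCA-less threonine tRNA is the upper band, though three nucleotides shorter. The reason is not established, and identity must come from the 3′ end. I would deacylate starved-cell RNA and ligate an adapter across a splint that accepts only complete CCA, keeping a control without ligase. The lower band alone should shift. I would also check that tailless sequencing reads decline as the upper band fades. With those results in agreement, I would plot lower signal divided by upper plus lower against time.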